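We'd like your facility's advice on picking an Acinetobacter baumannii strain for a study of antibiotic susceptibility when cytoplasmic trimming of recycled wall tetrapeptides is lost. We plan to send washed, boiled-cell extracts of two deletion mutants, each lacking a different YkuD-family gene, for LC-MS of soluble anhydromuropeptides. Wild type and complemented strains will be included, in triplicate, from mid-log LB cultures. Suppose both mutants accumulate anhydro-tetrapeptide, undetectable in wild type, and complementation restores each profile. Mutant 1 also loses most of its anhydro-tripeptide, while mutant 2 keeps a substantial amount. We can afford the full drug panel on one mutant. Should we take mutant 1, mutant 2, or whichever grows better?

Both mutants accumulate anhydro-tetrapeptide, so the tempting tiebreaker is the tripeptide: remove an enzyme, and its substrate should rise while its product falls. That rule comes from linear pathways, where the product has one source and the measured pool lies in one compartment. Neither condition is assured here. Boiling washed cells pools periplasm with cytoplasm, and anhydro-tripeptide can arise either from cytoplasmic trimming or directly from turnover of wall that already contains tripeptide stems.

YkuD-family enzymes can contribute to either route. Periplasmic members remove the terminal D-alanine from wall tetrapeptides, by hydrolysis or during cross-linking. Losing one could leave a wall poor in tripeptides, so that turnover releases little anhydro-tripeptide and more anhydro-tetrapeptide, even with cytoplasmic trimming intact. That would look like mutant 1. Losing the cytoplasmic enzyme would leave imported tetrapeptide untrimmed while ready-made tripeptide kept arriving from the wall, which would look like mutant 2. This favours mutant 2 without proving it, because the wall's contribution to the tripeptide pool is unknown. If that contribution were small, mutant 1 could be the cytoplasmic mutant after all.

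Polar effects and secondary mutations are unlikely explanations, since complementation restores both profiles. Matched mid-log cultures in triplicate also limit growth-phase artefacts and noise. But those controls only tie each profile to its gene, and say nothing about where the protein acts. Growth is no better a guide, since either defect could slow it. The distinguishing property is location, which the protein sequences can indicate in minutes.

Provisionally choose mutant 2, and before ordering the panel, examine both sequences for a signal peptide, lipoprotein signal or membrane anchor. If only one protein lacks these features, take the mutant missing that protein, even if it is mutant 1. If the sequences do not separate them, analyse digested sacculi from both alongside wild type, and take the mutant that retains its wall tripeptides, since its soluble tetrapeptide buildup is better explained by failed cytoplasmic trimming.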